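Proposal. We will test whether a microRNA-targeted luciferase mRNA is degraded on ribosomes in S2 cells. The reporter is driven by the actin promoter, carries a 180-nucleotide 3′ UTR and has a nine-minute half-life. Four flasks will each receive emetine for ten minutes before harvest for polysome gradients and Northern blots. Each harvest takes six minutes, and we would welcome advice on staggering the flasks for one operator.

Review. Before fixing the timetable, consider that synthesis continues throughout an experiment meant to catch destruction in progress. A pool that is constantly topped up consists mostly of whole molecules, because the partly destroyed ones soon disappear. Your actin promoter will do that topping up, and the blots will probably show a heavy full-length band with little beneath it. Four perfectly timed harvests could all suggest, wrongly, that nothing decays on ribosomes.

The schedule needs one more addition per flask. Stop transcription about one half-life before adding emetine, so that transcripts already present move into decay and no new ones arrive. You give up about half the full-length mRNA over that interval, but fragments make up more of what remains.

For the first flask, add actinomycin D to 5 µg/mL at minute 0, add emetine to 100 µg/mL at minute 9 with the first drug still present, and harvest at minute 19. Starting flasks 26 minutes apart keeps every addition clear of a harvest. Treat the nine minutes as provisional, and first compare it with four minutes and with emetine alone, checking that actinomycin D leaves the polysome absorbance profile unchanged. Build the final timetable around whichever gives the highest proportion of fragments on a readable blot.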